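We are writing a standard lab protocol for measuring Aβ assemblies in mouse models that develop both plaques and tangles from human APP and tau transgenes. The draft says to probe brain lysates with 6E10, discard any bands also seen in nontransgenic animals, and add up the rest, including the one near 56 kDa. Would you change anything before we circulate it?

Yes, require a lane from mice with human tau but no human APP. Such lysate can produce a roughly 55 kDa 6E10 band that your rule would count as Aβ, since nontransgenic animals lack it. The antibody may be recognizing tau, but support is thin, so check each model. Match age, brain region and extraction, and use a total human tau blot to establish that the control has no less tau than the samples. Exclude any shared band until it is identified. Subtracting the control signal is unreliable because lines express different amounts of tau.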